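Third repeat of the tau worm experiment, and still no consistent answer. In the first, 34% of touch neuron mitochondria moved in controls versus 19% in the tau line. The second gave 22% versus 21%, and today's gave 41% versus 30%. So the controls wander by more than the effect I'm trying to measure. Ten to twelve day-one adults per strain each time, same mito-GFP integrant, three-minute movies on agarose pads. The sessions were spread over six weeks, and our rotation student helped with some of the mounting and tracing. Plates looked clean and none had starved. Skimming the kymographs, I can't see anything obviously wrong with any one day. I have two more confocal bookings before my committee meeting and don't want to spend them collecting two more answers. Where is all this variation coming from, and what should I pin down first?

I'd suspect scoring and mounting differences first, plus sampling noise. Tau was never higher, so your repeats are compatible with a real reduction.

1. Before your next booking, both score the same 15 blinded kymographs spanning all sessions. If you disagree, standardize the movement threshold and counting of stationary mitochondria, then rescore everything.
2. Check which paralytic and dose each of you used. Levamisole can roughly double the moving fraction in L4 touch neurons and may do so in adults, so inconsistent use could shift your controls. Plot each worm by drug, mounter and time on the pad, since heavy compression and hypoxia can suppress transport. Use one mounter, fresh pads, one drug, dose and exposure time, and a 15-minute limit.
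3. Match temperature, hours since L4, neuron and axon segment.

Use both bookings for that fixed protocol, alternating blinded strains. Analyze per-worm values with session as a block, so tau is compared with same-day controls, and keep any drug-free recordings separate. Even if baselines still wander, you can show your committee five paired differences with a confidence interval.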